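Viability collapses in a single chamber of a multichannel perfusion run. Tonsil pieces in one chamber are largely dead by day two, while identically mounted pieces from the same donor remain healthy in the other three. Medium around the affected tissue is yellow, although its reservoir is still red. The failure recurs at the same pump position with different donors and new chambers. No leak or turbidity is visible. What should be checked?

Check the flow actually delivered at that pump position. Yellow medium around the tissue with a red reservoir means acid is accumulating without exchange. Run all four channels with chambers attached and weigh an hour's output from each, taking 1 mg as 1 µL.

1. Inspect the cassette first. Too little pressure lets the rollers pass without pumping, while too much can choke the tube. Reseat it, match the tension to the others and look for a worn latch.
2. Replace that channel's tubing, checking its bore and direction, because flattened tubing can deliver very little.
3. Trace the line for a blocked connector, an air lock, an inlet above the medium or a pinch at the incubator door.

To distinguish these, swap the cassette with a good neighbor's, then swap the line. The fault will follow the defective part. If it stays put, suspect the rollers or tubing route. If the initial output is normal, repeat overnight at 37 °C with the door closed, since tubing can soften and creep.

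Before using more tissue, get all channels within about 10% of each other. Failing that, retire the position until the pump head is serviced. Exclude its earlier results as technical failures, and check whether it always carried the same treatment.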